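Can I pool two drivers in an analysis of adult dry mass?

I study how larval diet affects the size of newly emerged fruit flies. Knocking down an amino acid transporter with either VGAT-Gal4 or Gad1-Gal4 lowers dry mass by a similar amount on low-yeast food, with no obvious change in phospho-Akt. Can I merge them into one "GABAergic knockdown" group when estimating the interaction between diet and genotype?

Best answer: Keep them separate. Mass at emergence largely reflects larval growth, and in larvae the usual lines mark different, incompletely GABA-positive populations. VGAT-Gal4 hits the insulin-producing cells whereas Gad1-Gal4 doesn't, so equal losses can have different sources, even with normal phospho-Akt.

Your transporter may not act there, so test it. Check both patterns against Ilp2 and GABA staining, examining adults separately. On each diet, try Ilp2-Gal4 knockdown, and block VGAT-Gal4 in those cells using Ilp2-LexA with LexAop-Gal80, verifying reporter loss. Recovery towards matched control mass means they contribute.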